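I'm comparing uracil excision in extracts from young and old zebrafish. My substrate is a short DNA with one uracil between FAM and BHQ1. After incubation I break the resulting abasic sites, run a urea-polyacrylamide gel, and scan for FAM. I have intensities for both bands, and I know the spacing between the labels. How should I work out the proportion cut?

Leave the spacing out of it. Denaturing PAGE can abolish most BHQ1 quenching, likely through chemical change, so intact DNA may be over half as bright as product. Distance-based or solution-based corrections could make both age groups appear far less active than they are.

This is not established for every probe, so check yours. Run equal amounts of intact and fully cut DNA under your sample conditions, subtract background, and set f to cut intensity over intact intensity. Then report product/(product + f × intact) for each extract.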